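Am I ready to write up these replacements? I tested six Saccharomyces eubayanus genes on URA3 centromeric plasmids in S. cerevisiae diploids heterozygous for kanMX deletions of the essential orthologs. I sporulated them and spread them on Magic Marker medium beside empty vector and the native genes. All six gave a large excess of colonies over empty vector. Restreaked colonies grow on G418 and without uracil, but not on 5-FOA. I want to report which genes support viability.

Best answer: Yes, report that all six complement.

This assay causes trouble when a construct resembles empty vector and someone concludes that it cannot work. Plating may overlook around a third of real replacements, including partial ones, and it can even miss the native gene. Negative or doubtful plates therefore need tetrad dissection, where small or third survivors can be tested for the deletion and plasmid dependence.

You have no such plates. Every construct clearly beat its vector control, so there is no missed rescue to recover. Your restreaks also provide the usual confirmation: the selected haploids carry the deletion, hold the plasmid, and cannot live without it.

Go ahead and show each construct beside its two controls, include the restreaks, and state that complementation was scored by haploid-selection plating and 5-FOA sensitivity, without dissection. Name the vector and promoter, since the result applies to those expression conditions.

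Labs have had mixed experience with this assay, and its error rates, including false positives, are not well measured. Check its behavior against tetrads if a later construct gives an unconvincing plate.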